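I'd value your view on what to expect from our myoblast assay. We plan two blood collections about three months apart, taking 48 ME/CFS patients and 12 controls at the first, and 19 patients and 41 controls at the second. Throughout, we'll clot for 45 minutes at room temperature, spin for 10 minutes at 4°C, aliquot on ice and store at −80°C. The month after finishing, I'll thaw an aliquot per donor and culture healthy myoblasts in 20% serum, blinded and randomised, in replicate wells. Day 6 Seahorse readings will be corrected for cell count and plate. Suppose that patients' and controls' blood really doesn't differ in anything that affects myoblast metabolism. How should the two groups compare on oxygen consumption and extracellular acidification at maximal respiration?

The feature worth checking is the uneven split between collections. About 72% of your patients come from the first, against 23% of your controls, so anything that differs between collections could leak into the group comparison. The leak is the difference between those proportions, about half of any collection effect.

Storage time is the obvious candidate. Your sera will be roughly four months or one month old at thawing, making patient samples about six weeks older on average. To produce even a 5% group difference, three extra months in the freezer would have to shift myoblast metabolism by about 10%. At −80°C, the growth factors, hormones, albumin and main fuels in serum generally change very little over that period. Every aliquot also gets one thaw, and the basal medium supplies most of the glucose and amino acids. Days at 37°C in culture will alter the serum much more than the freezer does, and both groups share that exposure. A storage effect of the required size is very unlikely.

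Handling on the collection days could matter more, since blood cells consume glucose and platelets release growth factors during clotting. However, you have fixed the clotting time, spin and chilling throughout. A few minutes' variation would change glucose by around a percent or less, before a fivefold dilution into medium. All sera are then assayed in one randomised campaign, so collection date is not tied to cell passage or plate.

You should expect the groups to look essentially alike on both oxygen consumption and extracellular acidification at maximal respiration, with overlapping distributions and differences near zero. With 67 patients and 53 controls, the 95% interval on each difference should extend roughly 0.37 between-donor standard deviations either way, or about 4% if donors vary by 10%. Including collection in the model is a cheap check, since both contain patients and controls, but I wouldn't expect it to change the result.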